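How inactive must something be before it can be ignored? Immunologists mutate HLA-A2, a protein that displays peptides to T cells, to make an unrecognisable control. Yet the K66A mutant can still trigger some T cells, probably because they need very little stimulus. Whether leftover activity matters depends on how strongly the system responds to it.

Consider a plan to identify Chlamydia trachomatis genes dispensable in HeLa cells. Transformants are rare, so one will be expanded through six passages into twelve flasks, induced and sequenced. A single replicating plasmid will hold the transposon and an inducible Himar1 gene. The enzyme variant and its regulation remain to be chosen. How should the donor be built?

The design requires a damaging activity to lie dormant, and genetic switches seldom achieve that completely. The repressed gene corresponds to the impaired HLA-A2, and the growing population to the sensitive T cell. If stray transposition removes a fraction p of cells each generation, relative yield after g generations is (1 − p)^g. Choosing hyperactive C9 for its insertion rate may therefore leave nothing to induce. C9 does fail in Chlamydia, probably for this reason, although it works during brief expansion in some other hosts.

The immunologist can seek a completely dead mutant, but our enzyme must work later. We therefore want the most active one that can be stably carried. For Chlamydia, start with E137K, which has about 20 times wild-type activity in E. coli, against 50 for C9. Place it under both a tet promoter and a theophylline riboswitch, favouring low background. Confirm that it keeps pace with empty vector under selection for six passages, then count unique transposon-chromosome junctions in induced and uninduced samples.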